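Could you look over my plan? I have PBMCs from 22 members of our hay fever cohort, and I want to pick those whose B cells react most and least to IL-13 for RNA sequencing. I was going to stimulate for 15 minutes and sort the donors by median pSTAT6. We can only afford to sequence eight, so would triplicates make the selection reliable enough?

Triplicates could just give you the wrong eight more precisely. Some people make more of a truncated IL-13Rα1 that triggers pSTAT6 but suppresses the later response, so select on CD23 instead. Grow each person's purified B cells for 24 hours with and without 20 ng/mL IL-13. Stain both wells together, and rank by treated minus untreated percent CD23-positive among live B cells. Run pSTAT6 on a side aliquot to help interpret low scores. Donor evidence is still slim, so confirm your eight with a second thaw before sequencing.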